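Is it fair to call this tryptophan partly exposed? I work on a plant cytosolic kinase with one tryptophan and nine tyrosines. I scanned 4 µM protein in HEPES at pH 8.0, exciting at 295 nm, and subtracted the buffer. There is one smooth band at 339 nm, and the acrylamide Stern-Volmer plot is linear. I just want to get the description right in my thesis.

A protein spectrum is the sum of everything that absorbs your excitation light and emits. At 295 nm that includes tyrosinate, and a tyrosine with its pKa lowered to 8 is half ionized in your buffer. Its 340-345 nm emission can merge with that of a buried tryptophan into one intermediate band. The initial quenching slope is then an intensity-weighted average, which can be too high or too low while the plot looks straight.

So you cannot tell yet. Mutate the tryptophan to phenylalanine and scan that protein at 4 µM with identical buffer and settings. If there is essentially no signal, your description is reasonable.

If there is a band, measure the mutant's 295 nm absorbance against pH, with free tyrosine for comparison. An increase around pH 8 suggests tyrosinate once contaminants and unfolding are ruled out. Subtracting the mutant spectrum gives only a rough correction, so express the kinase with 7-azatryptophan in a tryptophan auxotroph. Probe that site at 310 nm, reading near 380 nm, after verifying that its kinetics are unchanged and that ordinary kinase gives no band there.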